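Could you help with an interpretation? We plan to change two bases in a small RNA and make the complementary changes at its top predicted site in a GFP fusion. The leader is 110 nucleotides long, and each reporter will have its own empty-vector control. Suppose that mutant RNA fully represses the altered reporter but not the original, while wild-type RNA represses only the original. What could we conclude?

Leader mutations can shift basal expression, but your separate empty-vector controls allow for that. I would also ask whether the change disables more than you intend, since one component can support several activities. Replacing a cysteine in bacterially made AMPK, an energy-sensing kinase, also removes a self-added phosphate that steadies its drug pocket.

Your mutated bases could likewise serve two sites on the message. Where both are needed, repairing one fails to rescue, and wild-type repression may linger, so the sites have to be compensated singly and together. But that trouble depends on something necessary remaining broken, and in your supposed result one repair restores everything.

You could therefore conclude that the RNA represses by pairing directly at that site. Report empty-vector activity divided by activity with each RNA, reporter by reporter. A clean switch needs no further constructs.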